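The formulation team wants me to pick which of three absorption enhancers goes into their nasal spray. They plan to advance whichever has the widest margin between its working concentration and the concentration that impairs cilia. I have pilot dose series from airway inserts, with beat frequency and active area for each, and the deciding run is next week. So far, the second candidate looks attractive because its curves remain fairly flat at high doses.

I should establish survival on every filmed insert before calculating any margin. A flat curve could mean a gentle enhancer, but largely dead tissue can also register plenty of motion at a believable frequency. Filtering by active area would not separate these cases, since both outputs depend on the same brightness changes. I could end up recommending the harshest candidate.

Next week I will collect medium for LDH, film, wash, measure resistance and finish with resazurin. Inserts with blank-corrected viability below 50% of their donor's same-run vehicle, supported by high LDH, barrier failure or cell loss, will count as cytotoxic and enter neither fit. That cutoff is only a proposal, so I will check pilot sections before locking it. Living inserts with little moving area stay in the area fit.

Then I can divide each effect concentration by the working concentration, listing cytotoxic doses alongside so that none counts as tolerated. Where too few doses survive, I will bracket the margin with the no-effect and lowest effect doses. If cutoffs of 30% and 70% change the winner, I will call the ranking unresolved.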